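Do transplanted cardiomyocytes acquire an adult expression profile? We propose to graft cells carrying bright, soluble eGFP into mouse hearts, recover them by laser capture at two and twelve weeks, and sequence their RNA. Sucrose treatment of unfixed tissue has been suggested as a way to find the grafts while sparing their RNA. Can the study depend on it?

The preparation is dependable enough to test, but its success in heart is an extrapolation from bright cortical microglia. Those remain identifiable after dehydration, in sections with an RNA integrity number (RIN) above 8. Otherwise we would either fix, usually at some expense to RNA, or freeze directly and risk faint grafts.

One grafted mouse will therefore precede the cohort. It will receive RNase-free perfusions of phosphate-buffered saline and then buffered 20% sucrose, 20 ml each. The heart will sit overnight in chilled 30% sucrose before freezing in −40 °C isopentane. Slides bearing 8-µm sections will move straight from −80 °C into ethanol (70%, 95%, 100% and 100%, each for one minute), then two five-minute xylene changes and at least one hour of vacuum drying. We will then count graft cells at 20× and measure section RIN.

Light fixation will be evaluated only if grafts are undetectable. If cells are distinct and RIN is about 8 or above, we will prepare both time points unfixed and compare maturation genes in pools of roughly 400 cells per heart.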